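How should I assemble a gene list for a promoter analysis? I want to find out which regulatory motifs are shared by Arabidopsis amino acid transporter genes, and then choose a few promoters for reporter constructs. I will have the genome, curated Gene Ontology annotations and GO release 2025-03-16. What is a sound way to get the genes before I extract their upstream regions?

Most people would collect curated annotations under GO:0015171. In your release, that admits the ion channel AtGLR3.3 through a faulty is_a link, which evidence filters never examine. Glutamate opens this channel, but inorganic ions pass through it, so you could end up cloning an irrelevant promoter. Whether other branches have similar faults is unsettled.

List GO:0015171 and its is_a descendants, then delete GO:0004970 (glutamate-gated ion channels) and all its descendants. Match direct annotations to what remains, review the proteins by family and domain, and extract promoters from that reviewed list.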